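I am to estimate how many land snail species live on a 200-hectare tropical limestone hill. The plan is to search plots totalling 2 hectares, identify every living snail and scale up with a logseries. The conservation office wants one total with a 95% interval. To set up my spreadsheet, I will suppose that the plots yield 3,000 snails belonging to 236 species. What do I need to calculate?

The error bar needs the most thought. I would naturally reach for Fisher's 1943 variance, but I am sampling 1% of a rich fauna. At that fraction the real standard error is about three to five times Fisher's, even for a perfect logseries, and the supposed 95% interval contains the true total less than half the time. The area-based variance restores about 95% coverage under the model, so I will use that.

My inputs are s = 236 species, n = 3,000 individuals, a = 2 hectares sampled and A = 200 hectares in all.

First, I solve s = α ln(1 + n/α) numerically, which gives α ≈ 60.

Second, I set ω = aα/n ≈ 0.04 hectares.

Third, I estimate the total as S = α ln(1 + A/ω) ≈ 511, leaving U = S − s ≈ 275 species unseen.

Fourth, I calculate x = a/(a + ω) ≈ 0.980 and X = A/(A + ω) ≈ 1.000.

Fifth, I evaluate Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), which comes to about 700. The standard error is about 26, where Fisher's would be about 6, and S ± 1.96√Var(S) is 511 ± 52.

Sixth, I check the approximation by simulating about 1,000 samples from the fitted model and refitting each. If those totals spread more widely than my standard error implies, I take the simulated interval.

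I will also run a chi-squared test of local fit, although passing cannot exclude model bias. Lognormal abundances can inflate the total by about 60%, and geometric ones can double it. Snails may cluster around outcrops too, and coverage is unproven for clumped populations or large extrapolations in real communities.

With these counts and a satisfactory simulation, I will report about 511 species, with an interval of 459 to 563, conditional on a logseries holding across the hill.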